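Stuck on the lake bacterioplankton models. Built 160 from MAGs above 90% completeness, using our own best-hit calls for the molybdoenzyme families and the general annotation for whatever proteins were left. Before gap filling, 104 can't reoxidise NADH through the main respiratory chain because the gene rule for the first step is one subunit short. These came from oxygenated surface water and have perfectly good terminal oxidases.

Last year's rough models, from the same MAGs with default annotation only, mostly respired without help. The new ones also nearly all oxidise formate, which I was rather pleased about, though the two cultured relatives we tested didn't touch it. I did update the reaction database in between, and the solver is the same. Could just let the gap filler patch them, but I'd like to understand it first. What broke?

Most likely your best-hit step labelled NuoG, a complex I subunit related to formate dehydrogenase, as that enzyme. It then never reached the general annotation, which would both break NADH oxidation and create false formate oxidation.

In a few failing models, check whether the missing subunit is NuoG and the supposed formate dehydrogenase lies between nuoF and nuoH. If so, add diverse NuoG decoys to your references. Some NuoG can still slip through, so align every formate dehydrogenase hit and require the metal-binding cysteine or selenocysteine (position 140 in E. coli FdhF), which NuoG lacks. Return decoy matches and rejected hits to the general annotation, and rebuild all 160. Gap filling would leave the false formate reaction in place.

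If NuoG is correctly annotated, suspect changed identifiers or gene rules, and rebuild one model with last year's database to confirm.

Afterwards, trust formate oxidation only where the ligand is present and gene context or phylogeny supports it. Your two cultures, if sequenced, would make useful controls.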